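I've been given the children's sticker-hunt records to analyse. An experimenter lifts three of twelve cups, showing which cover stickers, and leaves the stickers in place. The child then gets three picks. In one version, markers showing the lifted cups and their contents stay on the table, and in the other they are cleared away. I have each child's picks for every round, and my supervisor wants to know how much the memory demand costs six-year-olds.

First I must classify each child's strategy. Removing a demonstration can lead some adults to repeat it exactly, failures included, despite understanding the rules. Whether children do this needs checking, because averages would make it resemble forgetting. Setting aside three-sticker demonstrations, I'll flag children who pick all three demonstrated cups on at least half their rounds. Then I'll compare their prevalence between versions and describe the score gap with and without them. If it mostly disappears, I can't blame forgotten locations, since those children knew exactly which cups were lifted.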